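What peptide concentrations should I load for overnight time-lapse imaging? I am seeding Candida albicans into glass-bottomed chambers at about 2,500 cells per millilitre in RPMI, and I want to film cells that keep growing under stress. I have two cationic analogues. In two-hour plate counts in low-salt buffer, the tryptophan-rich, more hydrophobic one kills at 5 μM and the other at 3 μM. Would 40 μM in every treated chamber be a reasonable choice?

You could end up filming no growth with the tryptophan-rich peptide. If it tolerates salt, overnight exposure of so few cells can offset the medium's effect, leaving even 5 μM fully inhibitory. Its less hydrophobic relative may need tens of times its own buffer value.

Titrate them separately in your chamber conditions, find the concentration that lowers XTT reduction by 90%, and load a quarter to a half of that. The first dose may well fall below 5 μM. Composition is only a clue, so confirm slowed growth and mostly intact membranes.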